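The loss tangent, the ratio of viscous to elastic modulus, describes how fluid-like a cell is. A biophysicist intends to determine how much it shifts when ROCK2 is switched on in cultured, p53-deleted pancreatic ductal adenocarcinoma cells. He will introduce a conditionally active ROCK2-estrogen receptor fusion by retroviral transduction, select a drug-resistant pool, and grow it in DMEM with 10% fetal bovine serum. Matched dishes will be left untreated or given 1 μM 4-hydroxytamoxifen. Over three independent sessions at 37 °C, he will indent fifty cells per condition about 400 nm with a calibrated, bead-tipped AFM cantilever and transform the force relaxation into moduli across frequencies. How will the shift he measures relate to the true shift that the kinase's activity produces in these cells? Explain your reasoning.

The measured shift compares one transduced pool with and without inducer, so the effects of viral integration and drug selection are shared by both conditions. Because the loss tangent is a ratio, multiplicative errors in spring constant and contact geometry also largely cancel. What remains is whether adding inducer cleanly represents switching on the kinase.

One possibility is that 4-hydroxytamoxifen changes mechanics itself. Tamoxifen compounds can affect membranes and contractile signalling, but broad membrane and toxic effects generally require several micromolar or more. At 1 μM, with serum binding much of the drug, any direct effect should be small beside that of ROCK2, which drives myosin light chain phosphorylation and reorganizes the actin network being indented. To change the interpretation, the drug would have to rival that direct action, which is unlikely. Treating kinase-dead or parental cells would confirm the attribution.

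Another possibility is incomplete switching. Basal fusion activity would move untreated cells toward the activated state, while weak expressers would dilute the treated mean. Both would shrink the difference. However, such fusions normally use a mutant receptor domain that responds poorly to serum estrogens and phenol red, selection removes untransduced cells, and 1 μM is ordinarily ample for activation. Halving the shift would require roughly half the cells to be unresponsive, or leak to produce half the mechanical response beforehand. Nothing described suggests either, although a wild-type receptor domain would call for steroid-stripped, phenol red-free medium.

The measured shift should therefore match the true effect of ROCK2 activation in direction and approximate size, with at most a modest underestimate expected from imperfect switching. It represents activity added above the endogenous ROCK background, and should be compared at matched frequencies within the range that the indentation speed supports.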